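Under the electron microscope, every particle in a phage stock can have the same head and the same short tail. The stock can band at one density, too, and still hold two different phages. Why they stay together through plaque picking is unknown, but sequencing reveals both genomes.

Now take an antibody fragment purified from bovine plasma. It leaves a sizing column as one tidy peak, with similarly sized bovine light-chain species hidden inside. A good gel tells them apart. In both cases, the first measurement asks only about something the occupants have in common.

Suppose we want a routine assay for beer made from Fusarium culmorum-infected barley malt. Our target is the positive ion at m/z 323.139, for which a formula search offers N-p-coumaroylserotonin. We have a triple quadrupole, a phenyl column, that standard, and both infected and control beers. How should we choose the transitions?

Notice that the name rests on a single property, and anything sharing that property will inherit it. Precursor mass is our particle shape, or our elution volume. There is one difference: the expected compound need not be present at all. We could therefore build an excellent assay that never sees our target, and cleaning up the sample wouldn't help.

So break the molecule. In this beer the feature gives cinnamoyl, m/z 131.050, whereas coumaroylserotonin gives 147.044. The missing oxygen is on the amine half. Rising serotonin and a broadly similar spectrum don't rescue the database name.

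Choose 323.1 → 131.05, tune it on infected-beer extract, and test 103.05 and 77.04 as qualifiers. Then spike in the standard while also watching 147.04, and look for two separate peaks.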